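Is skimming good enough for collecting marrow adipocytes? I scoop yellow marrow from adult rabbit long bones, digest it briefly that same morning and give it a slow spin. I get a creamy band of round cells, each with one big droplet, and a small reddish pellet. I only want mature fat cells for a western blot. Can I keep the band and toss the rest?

Yes, flotation suits your preparation. You would need to search both fractions if you had made adipocytes from marrow stromal cells in a dish, because some, such as OP9 induced for six days, can settle with the undifferentiated cells. Yours are mature cells fresh from tissue, with ample lipid to carry them upward.

Lift off the band with a wide-bore pipette, avoiding any clear oil. Resuspend it gently in buffer and refloat it two or three times to reduce blood and stromal carryover. Then drain the buffer, lyse the cells and discard the pellet.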